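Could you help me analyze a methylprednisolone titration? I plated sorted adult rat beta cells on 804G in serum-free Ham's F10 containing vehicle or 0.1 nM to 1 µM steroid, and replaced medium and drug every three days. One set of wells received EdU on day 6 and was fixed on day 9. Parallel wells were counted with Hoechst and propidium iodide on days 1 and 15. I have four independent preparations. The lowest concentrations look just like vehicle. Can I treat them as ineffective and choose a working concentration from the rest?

Data like these arise as the steroid gradually recruits resting cells into the cell cycle. The earliest reach S phase after about three days, and EdU marks those that copy DNA during the pulse. Cell numbers rise later, as divisions accumulate.

Flat wells can mislead when the first dose is delayed, because these cultures can lose their glucocorticoid response by day 6 despite staying alive. Your steroid was in the plating medium. Only the label was added on day 6, and continuously treated cells are still being recruited then. You can read this as an ordinary concentration series.

1. Calculate the percentage of EdU-positive nuclei in each well, using the same scoring rule throughout.
2. Average technical replicates within each preparation, giving four independent values per concentration.
3. Subtract each preparation's vehicle percentage, and plot the differences against log concentration with confidence intervals.
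4. If the data define both plateaus, fit a four-parameter logistic curve for each preparation and summarize the log EC50 values. Otherwise, report the responses at the tested concentrations.
5. Obtain whole-well live counts by excluding propidium iodide-positive nuclei from the Hoechst total.
6. Divide each day 15 count by its day 15 vehicle count and, separately, by its day 1 count. The first ratio shows the benefit over vehicle, and the second shows whether the population actually grew. An effective concentration should give roughly one and a half times as many cells.
7. Choose the lowest concentration that gives near-maximal labeling and also increases live cell number.

Where the low concentrations remain indistinguishable from vehicle, report that they had no detectable effect under these conditions, and give the intervals so readers can see how large an effect could have been missed. The plates you already have are suitable for this decision.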